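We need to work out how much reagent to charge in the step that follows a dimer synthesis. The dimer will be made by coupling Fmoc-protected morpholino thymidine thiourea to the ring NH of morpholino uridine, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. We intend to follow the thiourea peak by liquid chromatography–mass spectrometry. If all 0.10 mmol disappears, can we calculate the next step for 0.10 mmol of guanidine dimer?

The usual calculation equates thiourea consumed with dimer formed, which fails because TMP also consumes it. In this particular coupling, TMP adducts are the major side products. The balance is therefore:

Dimer = starting thiourea − remaining thiourea − TMP adducts − other losses.

A vanished thiourea peak sets only the second term to zero. To distinguish the products, note that guanidine formation joins the partners with net loss of hydrogen sulfide, 33.99 Da. The dimer's neutral mass is thus thiourea + amine − 33.99 Da. Substituting TMP, at 141.15 Da, gives an adduct at thiourea + 107.16 Da.

Remove the adduct term by using a base without an NH. A large excess of N-ethylmorpholine raises the yield here and leaves the Fmoc protecting group intact. To 0.11 mmol of amine in 2–4 mL of dry dichloromethane, add 0.12 mmol of iodine, 1–2 mmol of N-ethylmorpholine and then the thiourea, confirming these starting amounts on a small scale. Other losses can remain, so purify the dimer and calculate the next charge from what you isolate.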